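If you draw a boundary around the examples you know best, your mistakes will collect among those you know least. Consider FTMap, which scores possible drug pockets by how many clusters of virtual probes settle there. A minimum that works for soluble proteins excludes many proven pockets in cell-surface receptors, probably in part because their probes are divided among neighbouring spots. Examine only the accepted pockets, and you would believe that real ones always score highly. The rule appears to confirm itself.

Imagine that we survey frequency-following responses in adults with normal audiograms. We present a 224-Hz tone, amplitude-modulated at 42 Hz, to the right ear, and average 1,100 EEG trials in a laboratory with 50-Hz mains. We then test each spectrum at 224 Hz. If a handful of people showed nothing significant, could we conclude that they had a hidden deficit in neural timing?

We too would be judging by one spot, with a frequency bin standing in for the probe count. All our responders would have carrier peaks because we had admitted nobody else. Yet healthy listeners sometimes respond detectably at a sideband alone, even though it is acoustically weaker. The reason is unsettled, but we could be calling normal variation a deficit.

With pockets, you can add neighbouring scores together. Here you should test the carrier and sidebands separately, at 182, 224 and 266 Hz, all clear of our mains harmonics. Apply 0.05/3 to each, in every listener, and count any pass as a frequency-following response. When all three fail, inspect the noise and the number of usable trials, then report "not detected", without diagnosing impairment.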